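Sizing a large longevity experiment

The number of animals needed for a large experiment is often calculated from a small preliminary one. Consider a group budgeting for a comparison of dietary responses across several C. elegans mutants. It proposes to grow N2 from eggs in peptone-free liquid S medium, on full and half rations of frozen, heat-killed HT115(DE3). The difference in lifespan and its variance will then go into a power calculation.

The calculation is useful only if both preliminary groups consist of adults. With this food, a twofold cut from a ration that sustains normal growth can divert larvae into dauer, whereas live bacteria tolerate roughly 30- to 40-fold dilution. The basis for these margins is laboratory experience, without a documented titration. Time spent in arrest would distort both the lifespan difference and its variance, and hence the number of animals budgeted.

The default is to separate rearing from restriction. Larvae receive a ration already shown to produce adults, and food is reduced only after maturity, when dauer entry is impossible. A design that requires restricted larvae must first qualify the food batch: seed three wells per ration with 25–50 synchronized eggs each, count adults on days 3–5 before progeny mature, and confirm dauers by survival in 1% SDS.

This group needs only an adult response. It should rear one fully fed cohort, confirm adulthood at about 72 hours, wash and allocate the worms to full and half rations, and base its power calculation on those two survival curves.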